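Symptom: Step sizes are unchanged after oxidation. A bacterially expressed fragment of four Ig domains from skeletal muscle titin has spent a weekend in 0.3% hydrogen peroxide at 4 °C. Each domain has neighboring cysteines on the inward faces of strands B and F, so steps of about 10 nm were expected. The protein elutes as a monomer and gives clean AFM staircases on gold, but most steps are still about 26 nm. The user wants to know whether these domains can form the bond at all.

They may well form it with a catalyst. Peroxide alone reacts poorly with cysteines inside a fold, and waiting longer helps little. Remove chelators and reductants, then combine 1 mM CuCl₂ with 0.3% peroxide overnight. If long steps still dominate after cold treatment, repeat at room temperature. Before size exclusion, give the sample 30–60 minutes on ice in 20 mM TCEP, which regenerates the gold-binding thiols and leaves well-buried disulfides closed. Few constructs have been tested, so confirm shorter steps against untreated protein and check for aggregation and unexpected mass changes.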